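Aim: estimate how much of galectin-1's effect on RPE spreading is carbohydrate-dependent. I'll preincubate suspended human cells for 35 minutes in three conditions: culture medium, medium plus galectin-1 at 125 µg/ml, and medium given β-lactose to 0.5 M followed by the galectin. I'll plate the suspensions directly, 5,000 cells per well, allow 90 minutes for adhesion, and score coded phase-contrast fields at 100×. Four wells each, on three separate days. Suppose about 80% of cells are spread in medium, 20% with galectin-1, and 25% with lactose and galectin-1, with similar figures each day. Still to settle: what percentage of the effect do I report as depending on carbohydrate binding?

The tempting calculation is (25 − 20)/(80 − 20), or about 8%, but it assumes that lactose does nothing except block the lectin. Galectin-1 at 125 µg/ml is roughly 9 µM in binding sites and binds lactose with a dissociation constant of a few hundred micromolar, so too little competitor is not the concern.

The osmotic load is. Adding 0.5 M lactose takes medium from roughly 300 to 800 mOsm or more. Cells shrink within minutes, and because you plate directly, they remain in it for all 125 minutes. Volume regulation is unlikely to compensate for that much, and spreading should be severely impaired even without galectin. Your 25% could therefore reflect complete galectin blockade in osmotically rounded cells. Without a lactose-only condition you cannot tell, and agreement across days won't help.

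Don't report a percentage from these data, or conclude that the effect is mostly carbohydrate-independent. Repeat with about 30–50 mM lactose, still roughly a hundred times the dissociation constant, and with equimolar sucrose as a nonbinding control, each with and without galectin-1. Provided the sugars alone leave spreading near 80%, report 100 × (1 − galectin-induced drop in lactose / galectin-induced drop in sucrose).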